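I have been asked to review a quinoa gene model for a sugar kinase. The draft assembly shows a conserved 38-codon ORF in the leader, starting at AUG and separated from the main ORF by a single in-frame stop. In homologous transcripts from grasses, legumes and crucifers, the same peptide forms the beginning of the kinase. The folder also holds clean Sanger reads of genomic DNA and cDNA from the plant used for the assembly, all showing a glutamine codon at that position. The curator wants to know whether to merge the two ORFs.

The natural reading is that the model has cut off the kinase's N-terminus. Is there any reason to distrust that?

Fusions in distant species can mislead when a gene makes two kinds of transcript, one with a separate regulatory upstream ORF and another in which splicing joins it to the protein. A real regulator can then appear fused in about a quarter of homologous transcripts. If that were possible here, I would count fused and separate forms and compare the fraction with those of known regulators before changing anything.

But that explanation needs an upstream ORF that actually terminates. The Sanger reads show a sense codon where the assembly has its only intervening stop. They come from the same plant, and genomic DNA agrees with cDNA, so neither a cultivar difference nor splicing explains the discrepancy. The stop is an assembly error, and there is no separate ORF to score.

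I will correct the base, extend the coding sequence to the upstream AUG, and send the curator the merged model with the traces and protein alignment.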